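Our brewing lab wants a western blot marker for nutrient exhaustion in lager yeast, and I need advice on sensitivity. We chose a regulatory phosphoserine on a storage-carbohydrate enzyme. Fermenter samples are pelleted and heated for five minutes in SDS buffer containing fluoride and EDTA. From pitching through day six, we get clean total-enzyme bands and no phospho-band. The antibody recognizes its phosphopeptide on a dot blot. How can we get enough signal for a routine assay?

Most people would load more or immunoprecipitate, but neither helps if extraction has already eliminated the signal. Heating yeast in SDS can do that despite fluoride and EDTA, while the enzyme remains detectable. Your peptide never experienced that step.

Draw one fermenter sample, spin two portions at 4°C, and flash-freeze them. Use your current protocol on one. Mill the other with 0.5 mm glass beads in 300 µl of chilled Tris-buffered saline containing 1% Triton X-100, 50 mM NaF, 5 mM EDTA, and protease inhibitors. Use three one-minute cycles separated by cooling. Once it is in loading buffer, heat half for five minutes at 95°C and leave the rest unheated. Compare phospho-to-total ratios on a single gel at 50 µg per lane.

Adopt bead lysis if it uncovers a correctly sized, phosphatase-sensitive band, and skip heating if that weakens it. If all three are negative, test recovery of phosphorylated recombinant enzyme added before lysis, then consider enrichment. This effect is sparsely documented, so retain your protocol if it matches or beats the alternative.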